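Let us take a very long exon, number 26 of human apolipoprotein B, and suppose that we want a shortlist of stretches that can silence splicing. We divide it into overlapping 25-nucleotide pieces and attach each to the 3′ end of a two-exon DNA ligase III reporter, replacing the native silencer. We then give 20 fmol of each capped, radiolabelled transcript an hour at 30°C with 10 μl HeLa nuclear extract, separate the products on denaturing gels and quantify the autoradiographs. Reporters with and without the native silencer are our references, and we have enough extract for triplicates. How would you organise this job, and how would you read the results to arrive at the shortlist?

The exon is about 7,600 nucleotides long, so stepping along by 12 gives roughly 630 pieces and 1,900 reactions. Could differences between so many gels and days masquerade as silencing? They need not, because our references can travel with every batch. We pool and aliquot the extract, make templates by PCR with each piece encoded in the reverse primer, and spread the replicates across days, running both references on every gel.

For each lane we calculate spliced product as a fraction of product plus precursor, correcting for the labelled nucleotides in each. This cancels loading differences, and a lane in which all the RNA has faded is repeated. We then scale the values so that the silencer-free reporter scores zero and the native silencer 100. Because all the pieces share one length and position, we can rank them directly.

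Our shortlist consists of pieces that consistently score above a preset threshold, say 50, merged into stretches where they overlap. Strong stretches supported by neighbouring pieces come first, followed by reproducible single hits.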